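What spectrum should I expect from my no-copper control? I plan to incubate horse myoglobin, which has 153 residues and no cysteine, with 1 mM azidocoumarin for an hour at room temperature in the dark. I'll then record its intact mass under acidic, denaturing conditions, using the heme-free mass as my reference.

Heme loss often surprises people, but your reference already allows for it. Concentrated reagent in a supposed blank is also worth a thought, because unintended reactions can create convincing extra species. Sequencing libraries, for example, can acquire false tags from a primer, possibly through unwanted template switching by the copying enzyme.

Millimolar azidocoumarin can indeed modify a reactive protein thiol within an hour, without copper or alkyne, giving a sulfenamide (azide mass minus N₂) and a −32 Da species. That chemistry requires a thiol, and your myoglobin has none. Expect the unmodified, heme-free protein at about 16,951 Da. Run the control as planned, deconvolute as usual, and use it as your baseline.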